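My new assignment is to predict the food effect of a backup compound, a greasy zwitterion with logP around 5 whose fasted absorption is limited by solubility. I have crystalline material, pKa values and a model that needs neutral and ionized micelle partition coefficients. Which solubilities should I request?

Most people would order FaSSIF and FeSSIF. For GSK3640254, whose fasted solubility oleic acid roughly halves, that choice inflates fasted exposure and shrinks the food effect despite convincing fed predictions. Supplementation helps there, though fed pH dependence remains wrong. Its benefit isn't established for my compound.

I'll request both standard media alongside versions with oleic acid/cholesterol at 0.53/0.027 mg/mL (fasted, pH 6.5) and 6.5/0.72 mg/mL (fed, about pH 5), measured after 24 hours at 37 °C. If both states agree within replicate error, standard media will do. Otherwise I'll start by fitting only the supplemented pair.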